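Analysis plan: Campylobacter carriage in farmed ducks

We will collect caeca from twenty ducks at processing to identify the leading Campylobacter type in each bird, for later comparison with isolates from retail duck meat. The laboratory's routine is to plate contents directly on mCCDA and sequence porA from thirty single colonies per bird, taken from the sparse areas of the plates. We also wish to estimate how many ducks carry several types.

Taking colonies from sparse areas restricts the survey to growth that can be picked. In chickens, abundant types often grow on the plate yet escape picking, and every pick may come from a type holding only about 20% of direct reads. Thirty matches would appear to cap other types near 10%, using 1 − 0.05^(1/30), but that cap applies neither to the caecum nor to the plate's total growth. Extra picks would share the bias. We will therefore measure composition as follows.

1. Homogenise the contents, freeze half and plate from the remainder. Save the isolates required, then sweep everything off the plate, especially merged or spreading growth.
2. Prepare DNA from both the sweep and the frozen half, bead beating the latter. Start with a tenfold dilution against PCR inhibitors.
3. Run three high-fidelity PCRs of the porA short variable region per extract and sequence deeply. Carry blanks and a defined mixture throughout.
4. Call exact variants without fixing their length. Discard chimeras, variants containing stop codons and those totalling ten reads or fewer. Rare survivors may still reflect error or barcode cross-talk.
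5. Verify that rarefaction curves level off, then equalise depth by subsampling.
6. Calculate Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ), where pᵢ and qᵢ are direct and sweep proportions. Assign the leading type and mixed carriage from direct reads, and use sweeps to identify what grew.
7. Calculate (1 − p)^30 for any type of direct frequency p absent from the picks. Very small values indicate disagreement beyond chance.

The supporting evidence is limited to a few chicken flocks on one medium, so the last step tests whether ducks behave similarly. The defined mixture will help reveal PCR bias, and porA types will not be equated with strains. Birds with matching picks but no amplicon data will be recorded as "one type detected among thirty colonies; other types, even abundant ones, not excluded".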